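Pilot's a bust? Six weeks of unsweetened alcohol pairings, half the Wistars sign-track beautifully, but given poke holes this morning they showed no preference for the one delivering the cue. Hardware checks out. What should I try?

Not yet. With alcohol cues, the preference may not appear until the second, third or fourth test, perhaps because rats are still learning the response or exploring the novel holes, though neither explanation is proven. Run three more daily sessions of about 30 minutes without alcohol, with each active poke giving a few seconds of the cue. The delay may not hold in every lab, and food cues often work in one session, so check by plotting both holes day by day. A preference can emerge and then fade.

I'd also consider these, in order:

- Pooling may hide the effect. The cue may reinforce poking only in sign-trackers, so plot each rat's active minus inactive pokes against its sign-tracking score.
- The cue may pull rats away from the hole. Check the video for a poke followed by approach, and count cues earned and cue contacts too, though contacts alone don't establish reinforcement.
- The earned cue may differ from the trained one. Use the same stimulus in the same place, delivered immediately, including lever insertion if that was the cue.
- The cue may be extinguishing quickly. Look for an early preference in five-minute bins, and if there is one, shorten the tests and interleave reminder pairings.

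If the sign-trackers still show nothing after four sessions, check that they drink the alcohol, give another week of pairings, and retest. For the next cohort, a habituation session with the holes open but inactive reveals side biases before you assign the active hole. It won't ensure a first-day preference, so still plan four tests.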